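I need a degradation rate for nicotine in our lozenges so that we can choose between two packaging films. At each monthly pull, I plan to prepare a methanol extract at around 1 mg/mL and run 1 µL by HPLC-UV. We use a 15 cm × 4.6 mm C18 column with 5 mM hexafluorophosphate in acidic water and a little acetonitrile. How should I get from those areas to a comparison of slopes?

Change the injection to 0.5 µL before the first pull, for standards and extracts alike. In that low-salt eluent, a full microlitre of your methanolic solution distorts nicotine peaks differently from run to run, making them a poor basis for measuring slow losses. Half the volume removes both distortion and variability, at the cost of half the analyte. If you need the full load, use 20 mM salt or prepare everything in mobile phase.

Confirm shapes and areas by superimposing repeats of your strongest standard under the chosen conditions. Then fix those conditions for all pulls, and fit content against time for each film.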